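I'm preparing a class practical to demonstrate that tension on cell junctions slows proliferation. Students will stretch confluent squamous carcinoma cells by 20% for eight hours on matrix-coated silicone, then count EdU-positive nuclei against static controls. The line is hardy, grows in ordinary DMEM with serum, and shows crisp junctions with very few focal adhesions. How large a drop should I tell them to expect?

Your demonstration assumes that the manipulation sends the cells a single message. If it sends two contradictory ones, the outcome can resemble having done nothing.

While the junctions may be signalling restraint, the stretched matrix can activate focal adhesion kinase (FAK), even in cells with so few adhesions. Its encouragement of growth probably neutralises that restraint. Students might see no drop and decide that junctions don't matter.

Don't promise a size, because results differ from lab to lab. Rehearse with stretched and static pairs in vehicle and in the FAK inhibitor PF-573228, starting at 10 µM, from two hours before stretch to fixation. Check that basal FAK phospho-Tyr925 rises only in vehicle. If the drug reveals a drop, give the class both pairs, and demonstrate junction dependence with control and α-catenin knockdowns that also receive the drug.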